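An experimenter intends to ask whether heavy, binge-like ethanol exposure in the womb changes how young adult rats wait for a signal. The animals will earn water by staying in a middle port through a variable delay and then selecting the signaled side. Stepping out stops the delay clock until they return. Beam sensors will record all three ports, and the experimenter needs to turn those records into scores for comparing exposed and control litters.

Start with what triggers the sensors. A premature entry requires both leaving the middle port and reaching a side. A rat that leaves and comes straight back triggers only the middle sensor, and its trial continues. It can do this repeatedly while earning the same entry score as a rat that never moves.

Exposure increases exactly these uncounted events. With delays above 4 s, exposed rats make roughly 1.3 to 1.5 times as many as controls, with no clear excess of entries. Two scores are therefore needed, both excluding correction trials:

Hold-break rate = pre-cue exits and returns without a side entry ÷ trials.

Entry rate = premature side entries ÷ trials.

The first name is deliberately descriptive, because an aborted response and mere bobbing would interrupt the beam alike. The second score remains useful because it can capture a sex difference absent from the first.

Longer delays allow more exits, so compare groups over matching delays and choose any split beforehand. Unequal trimming could favor one score, so give them the same outlier rule. The experimenter should carry both rates forward as main outcomes in an analysis that accounts for litter.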